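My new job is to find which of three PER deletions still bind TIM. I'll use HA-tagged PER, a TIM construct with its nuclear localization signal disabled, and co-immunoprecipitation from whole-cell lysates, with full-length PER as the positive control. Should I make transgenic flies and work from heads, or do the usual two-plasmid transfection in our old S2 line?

An old line makes me pause, because whatever it has gained or lost can be mistaken for a property of my constructs. In chick embryos, inherited viral genes can produce staining that passes for experimental infection. With S2 cells, the concern is that some sublines appear low in importin α1, making PER and TIM look slow to enter nuclei.

For that to mislead me, my readout would have to depend on their import. It doesn't. This TIM lacks a working entry signal in every sample, the two proteins associate in the cytoplasm, and I'm lysing whole cells. More import capacity would have nothing to rescue.

I'll use the S2 cells with just the two plasmids, and compare TIM recovery against the inputs and the full-length control as usual.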